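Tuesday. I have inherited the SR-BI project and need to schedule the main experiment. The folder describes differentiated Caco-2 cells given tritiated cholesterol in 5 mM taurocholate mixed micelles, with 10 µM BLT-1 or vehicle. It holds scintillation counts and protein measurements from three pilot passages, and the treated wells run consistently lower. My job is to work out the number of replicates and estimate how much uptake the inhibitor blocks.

My first question is whether the tracer can show the effect, since that matters more than any replicate count. The trouble arises with 22-NBD-cholesterol. In micelle-fed Caco-2 cells, its signal can remain at vehicle level under BLT-1 treatment that takes away over 60% of 21-methylpyrenyl-cholesterol uptake. It isn't automatically a passive control either, given that high-dose ezetimibe in Caco-2 and SR-BI deletion in mouse macrophages can reduce its entry. Labs disagree about it, so anyone using it should check it in their own cells.

But this folder says tritiated cholesterol. It has no attached fluorophore and depends on the micelles as ordinary cholesterol does. The concern doesn't apply, and I can size the experiment straight from the pilot.

1. I'll subtract background, convert counts to cholesterol using counting efficiency and specific activity, and divide by protein.

2. I'll average the technical wells within each treatment and passage, because the passage is my independent unit.

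3. For each passage, I'll subtract BLT-1 uptake from vehicle uptake, then find the mean and standard deviation of those differences.

4. I'll put those into a paired t-test power calculation, with 80% power and a two-sided alpha of 0.05. Three passages give only a rough variance, so I'll allow for a somewhat larger spread and round up.

5. I'll run that many fresh passages, keeping the pilot's micelle recipe, incubation time and washes. Solvent will be matched and well positions randomized. Then I'll lyse the cells, count one aliquot and assay protein in another.

6. I'll report the paired difference with its confidence interval, along with uptake as a percentage of vehicle.

I'll describe the reduction as BLT-1-sensitive uptake, consistent with a contribution from SR-BI. There is no reason to change tracers or add a probe comparison. I can do the calculation this afternoon and seed the first plates tomorrow.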